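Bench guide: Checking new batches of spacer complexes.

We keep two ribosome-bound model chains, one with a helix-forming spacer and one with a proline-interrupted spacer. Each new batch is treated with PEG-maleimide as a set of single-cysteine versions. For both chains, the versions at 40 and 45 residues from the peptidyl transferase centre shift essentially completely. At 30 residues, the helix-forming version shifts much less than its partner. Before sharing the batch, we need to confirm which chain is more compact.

Each band shift reflects both tunnel protection and how well that construct labels once exposed. When exposed levels differ, raw comparisons can reverse the ranking, and each scan needs scaling to its own plateau.

1. Note the complete shifts at 40 and 45. They show that neither chain has a lowered ceiling.

2. Compare shifted/(shifted + unshifted) at 30 after background subtraction, because dividing by a plateau of one changes nothing.

3. Record the helix-forming chain as more compact, since its weaker labelling here does reflect greater protection.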